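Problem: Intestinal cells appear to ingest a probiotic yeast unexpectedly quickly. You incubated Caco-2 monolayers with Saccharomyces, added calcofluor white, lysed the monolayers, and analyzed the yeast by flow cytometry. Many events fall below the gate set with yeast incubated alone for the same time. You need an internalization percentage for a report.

Possible cause: Faint yeast may still be outside. Epithelial coculture can weaken calcofluor staining of external Aspergillus conidia, making uptake appear several times its true size. Whether your yeast does this needs checking. A yeast-only control cannot tell you, because it lacks the cells that would cause the change. Corrections calculated from it have the same weakness.

Remedy: Repeat with yeast labeled in advance, keeping serum constant. Fix, stain with fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes), and take confocal z-stacks through the entire monolayer. Accept yeast as internal only when orthogonal views place them completely inside the host boundary, since single planes overcount. Examine 100–200 cell-associated yeast per well, with three wells in each of three independent experiments. Report 100 × internal / (internal + surface-bound).

Before returning to flow: Confirm that visibly external yeast in coculture stain brightly and that bright and dim populations separate. Require agreement with parallel stacks, including a sample taken before appreciable uptake. An antibody against external yeast needs these checks too.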